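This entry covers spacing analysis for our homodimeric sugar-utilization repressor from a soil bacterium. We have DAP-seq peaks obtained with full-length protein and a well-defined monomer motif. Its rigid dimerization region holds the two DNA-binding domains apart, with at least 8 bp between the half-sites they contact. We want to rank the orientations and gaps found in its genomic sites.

The minimum gap of 8 bp decides the analysis. Consensus searches can fail when halves overlap or lie about 0–1 bp apart, because one half may then prefer different bases. Such arrangements call for motifs learned across the entire site. This repressor cannot bring its domains that close, so ordinary pair counting is appropriate.

1. Locate monomer matches on both strands of every peak. Each separated domain should recognize its usual motif.
2. Tally pairs by gap and by direct, inverted or everted orientation. Keep the motif boundaries fixed so that gaps are comparable.
3. Randomize match positions and strands within each peak many times, and repeat the tally. This preserves monomer abundance, which by itself creates chance pairs.
4. Divide each observed count by its mean background count and rank the arrangements. Report raw counts too, because ratios based on few sites are unstable.
5. Test the leading arrangement by gel shift beside a single-site probe, since enrichment alone does not demonstrate dimer binding. Then report the ranking, with no further motif discovery needed.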